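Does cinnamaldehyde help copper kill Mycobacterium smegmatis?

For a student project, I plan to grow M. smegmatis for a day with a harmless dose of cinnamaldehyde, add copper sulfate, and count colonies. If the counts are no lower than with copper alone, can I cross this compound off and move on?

Best answer: Not yet. In M. tuberculosis, methylglyoxal boosts killing when given with copper, yet bench experience is that giving it beforehand protects. Para-hydroxybenzaldehyde works with a day's head start. Neither tells you the right timing for your system.

Split one culture and add cinnamaldehyde either 24 hours before or alongside partly lethal copper. Give both halves copper at once, each with untreated, copper-only and aldehyde-only controls. Repeat independently, report both, and adopt whichever outkills copper alone. If neither does, confirm that copper alone leaves countable colonies, then vary dose and lead time before crossing it off.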